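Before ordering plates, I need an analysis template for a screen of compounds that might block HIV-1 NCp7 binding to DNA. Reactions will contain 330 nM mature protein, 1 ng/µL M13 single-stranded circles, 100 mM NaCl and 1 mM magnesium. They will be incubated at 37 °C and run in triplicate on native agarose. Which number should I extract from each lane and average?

Any such number assumes that I know where bound material travels, and a long, slack strand complicates that. A protein linking its segments can pull it small enough to gain speed overall. If my template called everything at or below the control band "free", uninhibited reactions would look inhibited already, and real hits would vanish. Triplicates would simply repeat the error.

At my ratio, about one protein per nine nucleotides, NCp7 with magnesium compacts dilute circles into a band that leads free DNA. Trailing material reports a different event, aggregation, which grows with concentration, excess protein, linear DNA and low salt or magnesium.

I will locate the fast band with a pilot titration and put protein-free and compound-free controls on every gel. I will average each band's lead over free DNA, relative to the compound-free lead, treating its loss as a candidate hit and flagging smeared lanes separately.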